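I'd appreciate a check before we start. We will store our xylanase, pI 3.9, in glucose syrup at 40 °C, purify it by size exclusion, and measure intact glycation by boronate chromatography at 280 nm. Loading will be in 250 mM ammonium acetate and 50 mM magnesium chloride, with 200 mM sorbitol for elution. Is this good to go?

Most people would worry about free glucose competing for the column, but your size-exclusion step removes it. I'm more interested in the additives you keep at a single high level, since even mild substances alter a protein's behaviour when plentiful. The gentle detergent CHAPS, for instance, probably lowers a protein's melting point enough that an ageing test can partly unfold it from the start.

Your equivalent is the salt, added to help glycated molecules bind. With this acidic enzyme it retains unglycated ones too, conceivably by cancelling their repulsion from the ligand. The stored enzyme would look more heavily modified than it is.

Drop the magnesium and begin at 100 mM ammonium acetate, pH 8.6, where most glycated enzyme is still caught. Include an unstressed control, and settle on the salt level that gives it the smallest bound peak without making replicates erratic. Also raise the sorbitol to 400 mM (72.9 g/L), because less can leave protein behind, and verify that the bound area has levelled off.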